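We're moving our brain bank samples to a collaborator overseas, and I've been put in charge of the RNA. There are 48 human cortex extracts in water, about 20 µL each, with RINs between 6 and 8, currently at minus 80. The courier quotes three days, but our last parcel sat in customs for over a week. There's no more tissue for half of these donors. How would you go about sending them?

I'd split every sample and send two separate shipments on dry ice, using a specialist courier that replenishes it during customs holds.

- Thaw once on ice and make three aliquots of about 6 µL in low-binding screw-cap tubes, provided that covers the assay input. Keep one at home, and send the second only after the first passes QC.
- Pack for two weeks. Allow roughly 2 to 3 kg of dry ice daily, depending on the box, and include a temperature logger.
- Have the recipient's broker approve the paperwork beforehand, including permits, the noninfectious human RNA declaration and UN1845 dry ice labeling. Confirm that consent and the transfer agreement cover export.
- Ship on a Monday, avoiding holidays, ideally after a trial with expendable RNA. Compare RIN and DV200 at both ends.

If nobody can guarantee replenishment, dry the aliquots in RNA stabilization tubes such as GenTegra RNA and ship at ambient temperature with desiccant. They tolerate weeks of delay, but test recovery on replaceable samples first. A charged liquid nitrogen dry shipper is another good option if you'd rather not dry them, as many hold for two weeks or more when kept upright.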